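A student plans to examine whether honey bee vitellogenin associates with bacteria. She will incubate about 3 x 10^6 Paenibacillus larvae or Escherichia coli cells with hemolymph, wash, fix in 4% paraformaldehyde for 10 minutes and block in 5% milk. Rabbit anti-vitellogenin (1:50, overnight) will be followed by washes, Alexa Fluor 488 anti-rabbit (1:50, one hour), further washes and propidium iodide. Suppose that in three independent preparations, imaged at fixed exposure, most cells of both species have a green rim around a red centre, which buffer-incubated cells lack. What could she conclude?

At 1:50, the secondary antibody could plausibly stick to fixed bacteria, as could antibacterial antibodies in the rabbit serum. However, her buffer-incubated cells get the same fixation, block, antibodies and exposure, and they have no rim. Direct sticking would have to be bright on one set and undetectable on the other, so it doesn't explain the result.

What that comparison doesn't cancel is everything else hemolymph brings. A coat of other proteins could fluoresce, trap antibody or cross-react with the primary. To account for clear rims on most cells of both species, that background would have to be strong despite blocking and washing. Bees have no immunoglobulins for the secondary to recognize, and vitellogenin is abundant in hemolymph, so this is much less likely than real binding, assuming the antibody gives the expected bands on a hemolymph blot. Staining hemolymph-treated cells with non-immune rabbit IgG would be an easy confirmation. Because she washes before fixing, she is also unlikely to be cross-linking free protein onto the cells.

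She could reasonably conclude that hemolymph vitellogenin associates with the surfaces of both Gram-positive P. larvae and Gram-negative E. coli, firmly enough to survive washing. Showing direct binding would take purified vitellogenin, and the images say nothing about killing, since propidium iodide enters fixed cells.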